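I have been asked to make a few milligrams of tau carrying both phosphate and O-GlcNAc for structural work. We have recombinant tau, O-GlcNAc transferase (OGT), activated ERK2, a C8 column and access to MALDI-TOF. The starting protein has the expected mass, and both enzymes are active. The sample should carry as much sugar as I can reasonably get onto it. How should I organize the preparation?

OGT will leave much of the tau poorly modified, so my final occupancy depends on sorting its product. C8 can enrich glycosylated tau while it is unphosphorylated. After phosphorylation I should expect no detectable enrichment, probably because the many phosphoforms hide the sugar's small retention shift.

That settles the order. Starting with the kinase would improve glycosylation only about 1.4-fold and leave me with the crude mixture. Finishing with it costs little, since the sugar barely changes how much phosphate ERK2 adds.

I will incubate 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc for three days at pH 7.6 and 31°C. After heating and centrifuging, I will collect narrow C8 fractions and divide each one's mass gain by 203 Da to count sugars. Rich fractions get saved, while poor ones get desalted, glycosylated and fractionated again. Only then will the combined, desalted pool receive ERK2 and Mg-ATP.

I should budget for recovering about a third. The net advantage over the reverse order is poorly quantified, so I will report the occupancy I actually measure.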